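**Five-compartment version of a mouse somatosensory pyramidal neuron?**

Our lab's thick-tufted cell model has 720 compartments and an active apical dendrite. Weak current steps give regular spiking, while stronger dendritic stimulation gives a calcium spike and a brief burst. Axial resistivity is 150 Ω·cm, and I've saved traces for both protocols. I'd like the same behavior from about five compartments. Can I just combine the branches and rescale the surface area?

**Top answer**

That shortens the dendrite, which can kill your bursts (Purkinje models lose tonic firing instead). Adding load won't recover the distance. Put one long, thin, active cylinder between the soma and three merged dendritic cylinders. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by original/reduced dendritic area. Then scan that cylinder's length at 150 Ω·cm, rescaling each time, until both protocols match. Missing bursts can mean too short or too long. The fix comes from one Purkinje model, so let your saved traces decide.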